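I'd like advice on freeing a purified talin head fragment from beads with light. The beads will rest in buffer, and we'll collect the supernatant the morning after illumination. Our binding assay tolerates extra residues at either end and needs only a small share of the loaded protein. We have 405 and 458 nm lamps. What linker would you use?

Leftover linker residues are the common objection, but your assay accepts them. What catches my eye is the need for two pieces to separate after a light signal. That causes trouble when an experiment counts on pulling to part them quickly, since a lingering connection then passes for a lack of effect. Within talin in living cells, PhoCl and PhoCl2c fail to produce collapse even under intense light, for unknown reasons.

Your plan asks nothing of tension or speed. The protein is unloaded and has all night to diffuse away, and spontaneous separation in solution is what these linkers were developed for.

Use PhoCl2c in the ordinary way. Place it between the bead-binding tag and the fragment, illuminate at 405 nm, and collect the supernatant next morning.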